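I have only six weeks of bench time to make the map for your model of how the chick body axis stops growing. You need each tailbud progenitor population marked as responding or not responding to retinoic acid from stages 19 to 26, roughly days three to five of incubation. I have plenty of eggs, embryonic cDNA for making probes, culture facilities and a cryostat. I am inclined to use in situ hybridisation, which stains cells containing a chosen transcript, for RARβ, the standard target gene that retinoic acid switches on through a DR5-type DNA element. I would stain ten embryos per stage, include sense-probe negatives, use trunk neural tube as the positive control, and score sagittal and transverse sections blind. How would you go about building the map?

A positive RARβ signal would be reasonable evidence of a retinoic acid response, but my model depends equally on the cells marked as not responding. Transcription from a DR5 element requires suitable receptors, cofactors and accessible chromatin as well as ligand. Tailbud progenitors could keep RARβ silent while responding through other genes, for example by lowering Fgf8. That response bears directly on the end of axis growth, so a false negative could reverse my interpretation. Trunk neural tube shows that the probe works, but cannot show that RARβ is inducible in progenitors. A DR5 reporter could share the same blind spot.

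Could the populations blur together as the tail shrinks and curls? Sagittal and transverse sections together should locate the chordoneural hinge and neighbouring mesoderm well enough. Lingering transcripts might blur timing by hours, which is tolerable across two days. Background and embryo variation also worry me little, given sense probes, blind scoring and ten embryos per stage, although no amount of replication rescues an unsuitable marker.

I am confident that RARβ absence alone cannot justify a negative label, though unsure which populations, if any, it would misclassify. I would keep your series and make two additions. During the first fortnight, culture early, middle and late tailbuds for about six hours with retinoic acid, vehicle or a pan-RAR antagonist, to learn where RARβ can actually be moved. Then stain adjacent sections of those explants for Fgf8 as a second readout, leaving the last four weeks for the stage series.

Mark a population as responding where the antagonist lowers RARβ or raises Fgf8. Mark it as not responding where RARβ is normally absent, added retinoic acid induces it, and the antagonist changes neither gene. Where RARβ cannot be induced and the antagonist reveals nothing, send it to me as undetermined, and I will run the model both ways.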